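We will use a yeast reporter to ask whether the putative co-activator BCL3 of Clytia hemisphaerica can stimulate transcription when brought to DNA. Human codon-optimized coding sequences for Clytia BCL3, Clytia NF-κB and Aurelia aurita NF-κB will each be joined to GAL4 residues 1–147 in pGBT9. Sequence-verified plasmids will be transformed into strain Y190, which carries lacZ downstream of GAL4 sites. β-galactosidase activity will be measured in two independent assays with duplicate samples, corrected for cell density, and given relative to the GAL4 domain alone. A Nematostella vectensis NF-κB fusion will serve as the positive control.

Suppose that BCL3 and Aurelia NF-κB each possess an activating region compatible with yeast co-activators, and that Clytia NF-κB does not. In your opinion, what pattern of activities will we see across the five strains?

All five strains share a vector, promoter, DNA-binding domain and reporter, so dividing by the GAL4-only value removes common factors such as assay efficiency. It does not remove differences in how much of each fusion reaches the DNA, and the Nematostella control cannot vouch for the expression of the other proteins.

A fusion could therefore appear inactive because it is scarce or truncated. Expression from pGBT9 is low, and human codon optimization introduces some codons that yeast translates slowly, with effects that need not be equal across inserts. To change the predicted pattern, however, BCL3 or Aurelia NF-κB would have to be almost absent, or consistently lose its activating region. Only a few GAL4 sites need to be occupied, the GAL4 fragment supplies dimerization and nuclear targeting, and lacZ is a sensitive reporter against a low background. A severalfold shortfall in protein is plausible and could reorder the positives, but is unlikely to erase them. For Clytia NF-κB, poor expression would give the same result as the assumed lack of an activating region. It would limit the interpretation of that negative without changing the prediction.

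The denominator also deserves attention. GAL4 residues 1–147 give little activity, so a small error in that reading can shift the fold values considerably. Within an assay, however, it scales every value equally, preserving the separation between active and inactive fusions.

The expected pattern is three active strains and two at baseline. Clytia BCL3, Aurelia NF-κB and Nematostella NF-κB should be clearly above the GAL4 domain alone, which is 1 by definition, while Clytia NF-κB should be near 1. The order of the three positives cannot be predicted from the information given. This result would support the conclusion that BCL3 can stimulate transcription when tethered to DNA in yeast.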